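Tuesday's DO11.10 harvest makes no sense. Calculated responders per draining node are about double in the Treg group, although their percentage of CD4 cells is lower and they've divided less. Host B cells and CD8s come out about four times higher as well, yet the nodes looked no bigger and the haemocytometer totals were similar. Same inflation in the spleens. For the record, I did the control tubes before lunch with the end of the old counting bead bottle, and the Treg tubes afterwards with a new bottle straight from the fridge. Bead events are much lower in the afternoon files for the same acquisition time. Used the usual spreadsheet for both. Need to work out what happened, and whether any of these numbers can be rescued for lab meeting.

My best bet is that the afternoon tubes got too few beads because the new bottle wasn't fully resuspended. Bead events are the denominator, so a quarter of the beads would inflate everything fourfold, including host cells and spleens. The new lot may also have a different concentration from the one in my spreadsheet, though that alone is unlikely to explain fourfold, or its beads may fall partly outside my gate or threshold.

I'll check the label and ungated bead plots first, since a wrong concentration or gate can be corrected exactly. Otherwise, I'll drop the bead counts and recalculate both groups as haemocytometer total times responders as a fraction of live leukocytes, with the ratio of responders to host CD8s as a cross-check.

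Twofold divided by fourfold puts the Treg group at roughly half the control responders, which fits suppression. For lab meeting I'll lead with percentages and division, which don't depend on beads, and label the recalculated counts as estimates, noting that group and bottle were confounded.

Next time I'll use one bottle at room temperature, vortex for 30 seconds, remix every few tubes and interleave the groups. I'll also check the new bottle against a known cell count, because drawing from it unmixed may have concentrated what's left.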